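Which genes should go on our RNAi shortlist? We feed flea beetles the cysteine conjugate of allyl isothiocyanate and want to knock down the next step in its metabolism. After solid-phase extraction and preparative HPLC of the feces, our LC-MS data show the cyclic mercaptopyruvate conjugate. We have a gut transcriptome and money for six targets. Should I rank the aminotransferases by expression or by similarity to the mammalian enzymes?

Trace the cysteine nitrogen before restricting your shortlist to aminotransferases. Your product can form spontaneously during purification from a 4-amino analogue that keeps this nitrogen, which transamination would remove. Run fresh crude extract by LC-MS and look for an earlier reversed-phase peak, 0.984 Da lighter. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. If that peak gains four daltons while your product gains three, prioritize enzymes that oxidize amino groups, such as L-amino acid oxidases. The evidence covers only sulforaphane in one beetle species, so check your own samples before ordering anything.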